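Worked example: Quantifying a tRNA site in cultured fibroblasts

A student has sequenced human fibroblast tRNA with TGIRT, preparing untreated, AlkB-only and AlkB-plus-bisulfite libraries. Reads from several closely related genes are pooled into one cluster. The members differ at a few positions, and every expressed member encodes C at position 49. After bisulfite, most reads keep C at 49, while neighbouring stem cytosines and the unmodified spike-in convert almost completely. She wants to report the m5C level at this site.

Pooling can produce false retention when some members encode U at the position where others encode C. A modified uridine, probably acp3U at 20, 20a or 20b, survives AlkB and is often read as C after TGIRT, so it can be mistaken for a protected cytosine.

In this cluster, all expressed members have C at 49. No U-encoding transcript is present to supply miscalls or to dilute the signal, and differences at other positions do not change that. The ordinary calculation therefore applies.

Count the C and T reads at position 49 in the AlkB-plus-bisulfite library and calculate C/(C+T). This estimates the conversion-resistant fraction directly, with no need to separate members or adjust for their shares. Calculate it for each replicate and give the coverage and the spike-in conversion rate alongside it.

The routine plausibility checks also support the call. Position 49 is an established m5C site, and conversion of the neighbouring cytosines argues against a stem that the bisulfite failed to reach. The student should report the value as the cluster's m5C level at position 49.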